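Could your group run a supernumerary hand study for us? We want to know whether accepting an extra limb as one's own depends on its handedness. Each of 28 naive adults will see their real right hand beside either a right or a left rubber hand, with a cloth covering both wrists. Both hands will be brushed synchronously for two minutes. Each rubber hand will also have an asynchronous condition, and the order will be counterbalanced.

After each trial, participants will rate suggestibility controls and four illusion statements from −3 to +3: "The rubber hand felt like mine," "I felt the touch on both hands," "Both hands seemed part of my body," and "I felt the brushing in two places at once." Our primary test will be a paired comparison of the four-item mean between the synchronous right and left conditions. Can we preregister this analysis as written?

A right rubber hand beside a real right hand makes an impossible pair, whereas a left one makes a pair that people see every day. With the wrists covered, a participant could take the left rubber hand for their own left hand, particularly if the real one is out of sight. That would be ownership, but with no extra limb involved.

One added question about whether it replaced their left hand would reveal that. The more basic issue is whether all four statements should respond to handedness at all. Two concern ownership, and two concern where touch is felt. The sight and feel of the brush coincide in both synchronous conditions, so a participant might feel touch on both hands while rejecting the left model as part of their body.

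If that happens, half of your score carries the effect and half contributes mostly noise. A one point drop in ownership with no change in touch becomes a half point drop in the mean. With 28 people, you could miss it and wrongly suggest that handedness does not matter.

We could run the study, but I would change the primary outcome to the mean of "The rubber hand felt like mine" and "Both hands seemed part of my body," keeping your paired comparison of the synchronous conditions. The two touch items should be registered as a separate secondary outcome, where high ratings would not count as evidence of ownership.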